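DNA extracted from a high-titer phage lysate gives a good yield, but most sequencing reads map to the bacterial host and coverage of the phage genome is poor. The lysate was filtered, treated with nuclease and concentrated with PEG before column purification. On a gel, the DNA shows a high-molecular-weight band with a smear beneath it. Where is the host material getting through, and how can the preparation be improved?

Most likely, host DNA is surviving the nuclease step. It passes through filters, precipitates with PEG and binds the column. The smear fits partly digested host DNA, although the upper band could be either host or phage.

Repeat the digestion after PEG, when the volume is small and the broth is gone. Resuspend in SM buffer and extract with chloroform if the phage tolerates it, which removes PEG and disrupts vesicles that shield DNA. Add 1 mM CaCl2 alongside the buffer's magnesium, then fresh DNase I and RNase A at about 10 µg/mL each, for an hour at 37 °C. Stop with 20 mM EDTA before adding proteinase K and 0.5% SDS for an hour at 56 °C, so that the DNase cannot attack released phage DNA.

The second possibility is that you have too little phage, since PEG pellets can lose much of it. Titer before and after concentration, aiming for at least 10^10 PFU in the extraction.

To distinguish these quickly, compare host 16S qPCR before and after digestion, and check that the nuclease destroys DNA spiked into an aliquot. Also inspect your existing reads. Even host coverage suggests carryover, while sharp peaks suggest an induced prophage, which calls for another propagation host.

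If contamination persists, purify through a CsCl gradient. First, though, try assembling the reads left after host removal, because 30 to 50-fold coverage often suffices.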